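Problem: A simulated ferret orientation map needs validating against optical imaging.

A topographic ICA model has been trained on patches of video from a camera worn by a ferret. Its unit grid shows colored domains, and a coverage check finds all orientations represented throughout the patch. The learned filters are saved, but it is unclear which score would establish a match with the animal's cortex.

Cause: Neither observation establishes a match. Ferret V1 maps visual space smoothly, whereas this model groups units by energy correlations and is retinotopic only locally. Remote parts of its grid may assign orthogonal orientations to one image location. Coverage misses this because scrambled maps cover very well.

Remedy: Move the analysis into visual space.

1. Fit a Gabor to each filter. Reject units with mean absolute error above 12.5% of the filter's range, expecting to lose fewer than one in twenty.
2. Draw each remaining unit at its fitted (x, y) center, using a cyclic color scale for orientation modulo 180° and no smoothing. This is the decisive map. Keep the grid beside it for reference.
3. Form K equal orientation classes, running the analysis for K = 4, 5 and 6.
4. Count each class's M centers in B equal spatial bins, choosing B close to M.
5. Calculate the divergence from a regular lattice, D = Σ p log(pB). Here p is a bin's share of the centers, and empty bins add zero.
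6. Find the percentile of D among 10,000 sets of M points drawn uniformly from the same region.
7. Recalculate D with orientations shuffled among the fixed centers.
8. Verify that the procedure finds synthetic domains with your unit count, field size and realistic receptive-field scatter.

Interpretation: An ordinary percentile means no detectable domains, while the bottom 5% indicates spacing more even than chance. Either argues against a match. A high percentile is inconclusive without the shuffle, since uneven placement of all centers also raises D. Compare spacing and pinwheels with the imaging only if domains remain.

Standard topographic ICA is likely to fail, but the evidence is limited to one image database and lacks an equivalent test on animal recordings, so run the check on your own model.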